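Stray lamp light slips through a surgical microscope's blue filter and bounces off tissue, adding a background that climbs toward the red. Software that forbids such a climb makes the tumour marker's estimate less certain and, for weak signals, probably too low.

Wastewater software can similarly miscount related viral lineages. It holds each to one reference pattern, so additional mutations get explained by shifting abundance between relatives. In each case, an inflexible description corrupts an estimated quantity.

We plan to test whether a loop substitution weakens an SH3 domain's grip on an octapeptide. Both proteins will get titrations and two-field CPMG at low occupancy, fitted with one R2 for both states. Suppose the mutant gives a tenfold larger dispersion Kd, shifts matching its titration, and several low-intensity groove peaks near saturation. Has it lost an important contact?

Match the parts before answering.

| Case | Imposed | Overlooked | Distorted |
|---|---|---|---|
| Microscope | Falling background | Leakage | Marker level |
| Wastewater | One pattern | Extra mutations | Lineage shares |
| CPMG | Equal R2 | Exchange within the complex | Bound population |

When the complex relaxes faster than allowed, the fitted population drops. A mutant with a more mobile complex could thus be mistaken for one that binds poorly.

Even a weakly bound octapeptide can exchange between conformations enough to produce a tenfold Kd error, and correct shifts do not exclude it. Check whether the groove peaks are weaker than residual free-bound broadening predicts. Judge affinity by the two titration Kd values, obtained from fast-exchanging peaks or lineshapes. Then refit each dispersion set with its population fixed from that Kd and the concentrations, and with bound R2 free.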